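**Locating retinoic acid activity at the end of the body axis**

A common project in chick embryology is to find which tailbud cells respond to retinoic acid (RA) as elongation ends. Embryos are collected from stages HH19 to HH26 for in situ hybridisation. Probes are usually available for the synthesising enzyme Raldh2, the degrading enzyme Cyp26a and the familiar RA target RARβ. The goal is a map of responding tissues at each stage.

Build this map with Crabp2. RARβ stains the late tailbud weakly despite active signalling, and strong trunk staining shows only that its probe works. Crabp2 has different response elements (DR1/DR2 rather than DR5), although this explanation for its sensitivity is unproven.

Make an antisense probe from the roughly 414-base coding region, confirming that the template is not Crabp1. Stain siblings for Raldh2 and Cyp26a to locate sources and sinks. In medial sagittal, lateral sagittal and transverse sections, score the mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately. Expect signal in progenitors at HH19-22, in the neural hinge by HH24, and in a few distal notochord cells by HH26.

Because the evidence comes from small samples, verify the readout in the tailbud itself. Culture matched HH19-22 explants for 24 hours alongside vehicle controls and develop the stains together. RAR and RXR antagonists (5 µM) or disulfiram (1-10 µM) should reduce Crabp2, while 100 nM all-trans RA should increase it. Inhibition matters most, since it shows that normal expression needs RA.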